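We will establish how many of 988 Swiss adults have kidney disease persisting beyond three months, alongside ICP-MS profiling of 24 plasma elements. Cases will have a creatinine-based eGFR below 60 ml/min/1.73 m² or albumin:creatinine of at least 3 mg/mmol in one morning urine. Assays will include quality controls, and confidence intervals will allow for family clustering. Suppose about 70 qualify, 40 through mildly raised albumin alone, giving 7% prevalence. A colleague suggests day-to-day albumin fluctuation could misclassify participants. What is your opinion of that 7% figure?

The target is disease persisting beyond three months, whereas each participant is measured once. Urinary albumin varies within a person by tens of percent and rises temporarily with exercise, infection or poor glucose control. Morning sampling and dividing by creatinine reduce this variation, but values just above 3 mg/mmol still often fall below it on repeat. Assay controls and family-adjusted intervals do not address this.

The size of the effect matters because 40 of the 70 cases rest on mildly raised albumin alone. If roughly half to three quarters are confirmed, 10 to 20 cases disappear, removing one to two percentage points. That is a systematic shift comparable to the whole sampling margin of about 1.6 points. People who test negative today and positive later would not cancel it, since they have not shown a persistent abnormality either.

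The remaining 30 cases face a smaller version of the same problem. Hydration, recent meat intake and acute illness can move an eGFR across 60, so perhaps 3 to 9 of them would also go unconfirmed.

The colleague's concern therefore holds. The 7% describes abnormal kidney markers at one visit and probably overstates persistent disease, for which a rough expectation is 40 to 55 people, or about 4 to 5.5%. Establishing the figure requires repeating the morning albumin:creatinine ratio and eGFR after at least three months in the 70 or so positives, and counting those who remain abnormal. Otherwise, it should be reported as a single-visit prevalence.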